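Dear student,

Seeing newly made protein in a nerve's axon, you might assume that it was made there. Yet puromycin, which tags new proteins, gives axonal signal even when applied only to cell bodies. Possibly the tagged protein travels, or the puromycin does.

Likewise, a red reporter meant to stay inside the root cells that make it can partly escape into their neighbours. These glow faintly, as though they too had switched on the gene. In both cases, finding a signal doesn't establish its origin.

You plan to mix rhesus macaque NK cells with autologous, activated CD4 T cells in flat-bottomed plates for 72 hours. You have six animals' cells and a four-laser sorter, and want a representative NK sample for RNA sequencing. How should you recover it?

You must tell apart cells that have been touching, and anything they exchange will blur the distinction. The T cell corresponds to the bright root cell, and the NK cell to its faint neighbour. Rejecting everything with T markers could therefore remove your most interesting cells.

Human NK cells do gain CD3 in such cultures, and strict exclusion probably loses those that received help. For macaques this remains a suspicion. Label your NK cells with CFSE before mixing, then sort live, dye-positive singlets, keeping any that are dim for CD3 or CD4. In a pilot, compare their CD3 with that of NK cells cultured alone, and inspect any dim ones by microscopy to confirm that they are single cells.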